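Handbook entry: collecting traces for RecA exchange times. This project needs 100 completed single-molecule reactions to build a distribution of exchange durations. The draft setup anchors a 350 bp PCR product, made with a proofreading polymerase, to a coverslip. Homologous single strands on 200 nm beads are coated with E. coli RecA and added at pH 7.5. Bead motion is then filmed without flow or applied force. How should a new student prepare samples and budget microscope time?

1. **Rebuild the target with 35–40 single-stranded nucleotides at both ends.** Use a 5′-anchored long strand fully complementary to the invader, and pair a shorter outgoing strand with its middle. A short blunt duplex hardly reacts in this assay at pH 7.5, so extra filming will yield few durations. With tails, which probably ease invasion, expect roughly 10–20% of encounters to become stable tethers.

2. Make the long, outgoing and invading strands in separate PCRs, with nested primers for the outgoing strand. Phosphorylate the 5′ end of each unwanted strand's primer, then digest with lambda exonuclease, which removes that strand.

3. Gel-purify the strands, anneal the long and outgoing strands, and gel-purify the hybrid. Bare anchor strands could otherwise catch beads without exchange.

4. Attach beads to the invader's 5′ end. Preform filaments at pH 7.5 with 2 µM RecA and 2 mM ATP, adding a regeneration system to maintain the ATP.

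5. Record for 15 minutes, then wash. Divide surviving tethers by encounters longer than 200 ms, a cutoff that excludes free diffusion. Time only tethers whose final Brownian motion matches a full-duplex standard, because about a third will not qualify.

6. Budget fields as products / (encounters per field × efficiency × product fraction). Assuming 20 encounters, 100 / (20 × 0.15 × 0.65) rounds up to 52 fields. Substitute pilot values, since these defaults rest on limited evidence.

7. Run no-RecA, heterologous and ADP controls to measure background, expecting about 1–3%. Separately, put beads on the outgoing strand and check for release above controls, because capture alone does not prove displacement.

8. Report the durations as belonging to tailed targets, since tails may permit initiation by annealing. If you need initiation within intact duplex, keep blunt ends, use pH 6.5 to favor RecA nucleation, and collect about three times as many encounters.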